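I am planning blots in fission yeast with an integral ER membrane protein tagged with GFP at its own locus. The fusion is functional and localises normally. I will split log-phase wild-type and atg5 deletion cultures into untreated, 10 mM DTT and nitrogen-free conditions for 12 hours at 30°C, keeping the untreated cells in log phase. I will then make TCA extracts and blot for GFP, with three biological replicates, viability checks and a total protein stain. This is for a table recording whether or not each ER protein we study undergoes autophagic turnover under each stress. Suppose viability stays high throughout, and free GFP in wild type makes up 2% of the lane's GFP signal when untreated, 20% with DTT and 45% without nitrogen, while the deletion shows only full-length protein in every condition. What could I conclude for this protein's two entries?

Your evidence rests on GFP surviving in the vacuole after the protein joined to it has been digested, so what matters is whether the free band could have arisen another way. A protease in the extract could release it, but TCA stops proteolysis quickly, and the deletion extracts get the same handling and show none. DTT causes misfolding in the ER and could send your protein to the proteasome, while stress might also divert some to the vacuole through endosomes. Neither route needs Atg5, though, so if either produced the band you should see it in the deletion too.

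Could the deletion lack the band simply because its cells have died? Twelve hours in 10 mM DTT is harsh, and autophagy mutants eventually succumb to starvation, but your viability stays high. Those cells also contain full-length fusion, so there was protein available to cleave, and the total protein stain will expose any underloaded lane. Keeping the untreated cultures in log phase means that their 2% is a fair baseline, free of starvation.

You might also wonder whether GFP itself sends the protein for destruction. It can dimerise weakly, and on an abundant membrane protein that can pull the ER into abnormal stacks. Your fusion is expressed from its own locus, works and localises normally, so I see little reason to suspect that, or to build another strain.

The rises to 20% and 45% are tenfold or more, and as fractions within a lane they are largely insensitive to loading. They aren't rates, since free GFP accumulates and growth dilutes it differently in each condition. Nor do they tell you whether the protein is singled out or carried along with the surrounding ER. Your table asks only whether autophagic turnover happens, so neither limit affects it.

If your three replicates agree, I would confidently enter yes for DTT and yes for nitrogen starvation, on the basis of Atg5-dependent release of GFP. Run the experiment as you have planned it.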